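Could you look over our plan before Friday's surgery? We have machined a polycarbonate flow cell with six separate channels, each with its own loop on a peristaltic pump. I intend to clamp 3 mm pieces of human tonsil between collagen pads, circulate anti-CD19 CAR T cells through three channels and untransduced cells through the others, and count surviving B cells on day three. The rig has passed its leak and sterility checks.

Your pads will let lymphocytes wash away and viability suffer, whichever pump drives the flow. Discard them and cast each set of four pieces in 300 µL of 0.5% agarose at 40 °C. Secure the cooled gels and perfuse gently for a day, then add T cells to the loops. Keep the gels on, since a few CAR T cells arrive despite the narrow pores, enough to lower live B cells against your controls within about two days. Your rig is untested for this, so first check shedding and compare viability with fresh tonsil.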